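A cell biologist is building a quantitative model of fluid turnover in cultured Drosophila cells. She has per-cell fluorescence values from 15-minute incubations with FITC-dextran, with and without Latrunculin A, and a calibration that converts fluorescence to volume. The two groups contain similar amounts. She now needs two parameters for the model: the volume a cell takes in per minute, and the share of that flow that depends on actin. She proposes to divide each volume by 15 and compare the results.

Fifteen minutes is long enough for much of the dextran to have entered and left again. Drosophila S2R+ cells can expel roughly 40% of a load in five minutes, so dividing by 15 may badly underestimate inflow. Latrunculin A also slows exit, which can conceal a loss of more than half of entry. The model could wrongly assign actin no role at all.

For a single pool, the content at time t is F(t) = (J/k)(1 − exp(−kt)), where J is the entry rate and k is the efflux rate constant. F/t is within about 10% of J only while t < 0.2/k. Obtain the parameters as follows.

1. Pulse individually timed dishes for 1 minute with 1–2 mg/mL dextran. If the signal is faint, improve detection or raise the concentration, keeping the pulse short.
2. Add pulses of 3, 5 and 10 minutes, with every dish receiving 30 minutes of drug or vehicle, pulse included.
3. Load untreated cells for about 2 hours, wash, and chase in dextran-free drug or vehicle. Sample the fraction remaining densely over the first 5 minutes.
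4. After fixation, neutralize all samples with 30 mM ammonium chloride, because acid-quenched FITC would be counted as lost volume.
5. Take k as the initial fractional loss per minute, and shorten the pulse if it exceeds 0.2/k. Long loading fills slow compartments and may understate k, so also confirm that early control uptake is roughly linear.
6. Plot treated over control against pulse length. A deficit that fades, together with a slower chase, means both flows are inhibited.

Calculate J from the shortest pulse, calibrated at the dextran concentration used. The drug-sensitive share is 1 − J(treated)/J(control), and exit belongs in the model as its own term. Evidence for these timings is limited to one cell line and single doses, so use your own measured rates.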